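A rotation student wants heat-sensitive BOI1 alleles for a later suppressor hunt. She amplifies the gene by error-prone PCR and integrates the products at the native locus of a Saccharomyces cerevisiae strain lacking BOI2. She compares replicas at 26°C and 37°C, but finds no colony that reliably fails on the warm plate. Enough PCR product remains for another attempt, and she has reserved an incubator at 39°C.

Question 1. Is 39°C the best next step?

No. That choice assumes defects deepen steadily with heat, yet full-length boi1 mutants can fail at 35°C and grow well at 37°C. Heat may raise the lipid PI(4,5)P2 enough to support a weakened pleckstrin homology domain. The explanation is unproven, and the recovery is known from one strain background.

Question 2. How should she rebuild the screen?

She should put the library on a centromeric plasmid, since that route has yielded BOI1 alleles where integration has not. In a boi1Δ boi2Δ host, she removes the covering wild-type URA3 plasmid on 5-FOA at 26°C. She then replicates at measured temperatures of 26°C, 35°C and 37°C. After two days she keeps colonies that grow at 26°C and fail at 35°C, whatever they do at 37°C. Hits will be rare.

Question 3. Where should she select suppressors?

She should use the temperature verified by serial dilutions beside the parent, probably 35°C. An empty-vector control is essential, because an incubator drifting upward could mimic suppression.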